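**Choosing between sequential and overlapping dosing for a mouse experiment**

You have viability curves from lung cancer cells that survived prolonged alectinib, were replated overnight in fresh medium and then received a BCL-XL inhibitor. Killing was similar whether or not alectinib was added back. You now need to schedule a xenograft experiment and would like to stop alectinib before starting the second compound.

**Check first:** Both culture arms may have had ALK switched off, since suppression can outlast an overnight washout. Their agreement cannot yet justify stopping alectinib.

**Action:** Blot phospho-ALK and total ALK at dosing, at readout and across about two weeks after washing, using untreated parental and on-drug cells as references. Recovery timing is uncertain. As soon as phosphorylation returns, repeat both arms and recheck alectinib tolerance.

**Decision:** Killing without add-back after recovery supports trying sequential dosing. Killing only with add-back favours overlap. If sensitivity and tolerance disappear together, keep both schedules under consideration.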